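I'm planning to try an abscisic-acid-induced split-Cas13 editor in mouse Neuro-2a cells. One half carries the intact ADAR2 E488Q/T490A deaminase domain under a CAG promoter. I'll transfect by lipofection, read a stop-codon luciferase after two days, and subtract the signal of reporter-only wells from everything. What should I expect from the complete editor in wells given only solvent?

Stop-codon readthrough is the usual concern, but your subtraction covers it. What remains is that you are counting on a switch to silence something present in quantity. Switches often leave a fraction running, and a fraction of a lot can be considerable. People told to stop aiming in reaching experiments probably still aim a little, which can be mistaken for unconscious learning.

Your inducer only recruits the deaminase, which works regardless. I suspect the solvent wells will read above zero, tempting you to blame the guide or the split site.

In the light-induced editor, overexpressed hyperactive ADAR2 restores the reporter without a guide, and adding one changes little. E488Q/T490A also raises both background and induced editing. Your inducer and cells differ, so test the reporter with just the deaminase half, with and without guide. If the guide-free wells approach the complete uninduced editor, compare wild-type and hyperactive variants at matched expression before trying shorter spacers. Pick the best induced-to-solvent ratio that leaves you enough editing.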